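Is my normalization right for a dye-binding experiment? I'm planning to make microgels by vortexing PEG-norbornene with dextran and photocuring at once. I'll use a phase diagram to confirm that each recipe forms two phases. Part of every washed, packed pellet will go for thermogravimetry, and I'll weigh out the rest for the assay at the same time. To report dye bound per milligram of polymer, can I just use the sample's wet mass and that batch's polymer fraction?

Yes, that is the right calculation.

People run into difficulty with these microgels when they use a tie-line's PEG-rich endpoint to predict how much polymer a pellet will contain. After vortexing and immediate curing, content follows overall PEG instead, so batches assumed to be equal may differ. Your polymer fraction, however, comes from a measurement of the very pellet you are assaying. The diagram only tells you whether the recipe lies in the two-phase region, which is a proper use for it. Any difference in content between batches is already included in your denominator.

Take the mass lost at about 350–425 °C and divide it by the starting wet mass in the pan. Multiply that fraction by the wet mass of your assay sample to get its polymer mass. For example, if the fraction were 0.015, a 200 mg sample would contain 3 mg of polymer. Water between the particles is counted in both wet masses, so it needs no separate correction. Divide bound dye by that polymer mass and report it as planned.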